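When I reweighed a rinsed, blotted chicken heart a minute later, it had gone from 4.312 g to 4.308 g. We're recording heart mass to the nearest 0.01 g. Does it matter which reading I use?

No, both readings round to 4.31 g. The 4 mg difference is about 0.1% and is most likely surface moisture evaporating. Blot each heart the same way and record the first stable reading.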